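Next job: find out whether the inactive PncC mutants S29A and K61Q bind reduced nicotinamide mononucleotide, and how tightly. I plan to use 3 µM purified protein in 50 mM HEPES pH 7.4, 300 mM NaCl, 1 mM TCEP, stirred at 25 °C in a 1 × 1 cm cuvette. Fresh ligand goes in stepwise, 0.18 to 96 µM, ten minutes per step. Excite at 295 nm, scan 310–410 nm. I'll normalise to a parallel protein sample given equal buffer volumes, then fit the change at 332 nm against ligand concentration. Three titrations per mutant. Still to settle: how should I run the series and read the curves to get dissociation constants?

Let's follow the light through the cuvette. Reduced nicotinamide absorbs near 340 nm, with an extinction coefficient of roughly 6,200 per molar per centimetre, right over our tryptophan emission. At 96 µM, we expect an absorbance of roughly 0.55 at 332 nm and perhaps 0.1 at 295 nm. With half a centimetre of path each way, we lose about half the signal without any binding. Our buffer control misses this inner filter effect, and the resulting curve could fit a convincing but false dissociation constant of tens to hundreds of micromolar.

Could the ligand also quench by collision? With a generous Stern–Volmer constant of 30 per molar, we lose only about 0.3%, so we can dismiss that. Its own fluorescence peaks near 460 nm and may lift the red end of our scans, but should spare 332 nm.

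So we should measure ligand absorbance at both wavelengths at every step and multiply the blank-subtracted fluorescence by 10 raised to half their sum. We check that this flattens an identical titration into N-acetyltryptophanamide, or use that titration as our empirical correction. A 3 mm cuvette would shrink the artefact considerably. We then apply the buffer normalisation, counting dilution only once, and fit the quadratic binding equation, since 3 µM protein can deplete the ligand. Only a saturable change that survives correction gives us a dissociation constant, and values far below 3 µM will need less protein. If the corrected curve is flat, binding is weak, absent or optically silent, and we turn to calorimetry.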